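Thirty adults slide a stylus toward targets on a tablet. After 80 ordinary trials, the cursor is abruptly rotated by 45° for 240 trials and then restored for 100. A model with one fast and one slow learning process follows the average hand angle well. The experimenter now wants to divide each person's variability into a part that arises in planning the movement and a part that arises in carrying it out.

The abrupt onset makes the fast state temporarily large, and its noise appears to grow with it. Constant variances misassign that extra scatter, inflating execution noise and shrinking planning noise while still matching the mean.

Hand angle is y = cᵀx + v, with x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ and execution variance Var(v) = σ². A learner with diagonal retention A and sensitivities b, who needs compensation u and anticipates a fraction q of v, updates by

x_next = Ax + b(u − y + qv) + w.

Give the planning noise w covariance diag(s², s² + κ²x_f²). Substituting for y, with state covariance Σ, yields

Cov(y_next, y) = cᵀ(A − bcᵀ)Σc − (1 − q)cᵀbσ².

Extra planning noise therefore raises lag-one autocovariance, whereas extra execution noise lowers it.

Maximize each person's Kalman likelihood, keeping v in both equations and replacing x_f² with its squared predicted mean plus variance. Also fit κ = 0 with constant and with error-dependent execution variance. Subtract noise-free trajectories, average the residual autocovariance across people in 21-trial windows, and compare with identically processed simulations. Evidence for the scaling is modest, and this comparison tests it more clearly than AIC.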